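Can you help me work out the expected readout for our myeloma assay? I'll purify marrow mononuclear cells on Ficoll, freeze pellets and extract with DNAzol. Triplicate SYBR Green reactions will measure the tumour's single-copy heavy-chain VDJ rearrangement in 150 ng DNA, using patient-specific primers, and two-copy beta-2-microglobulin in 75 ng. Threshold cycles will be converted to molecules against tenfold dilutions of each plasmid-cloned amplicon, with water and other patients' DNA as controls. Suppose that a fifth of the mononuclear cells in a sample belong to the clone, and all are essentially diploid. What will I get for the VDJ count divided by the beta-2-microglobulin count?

Consider what a myeloma cell goes through. It spends perhaps an hour being spun and washed, then is frozen and lysed. Its transcription may change and its membrane will break, but its rearranged VDJ remains one copy of DNA beside two copies of beta-2-microglobulin. Plasma cells can be lost during aspiration and Ficoll separation, which matters when extrapolating to whole marrow, but your fifth already refers to the mononuclear cells. After lysis, both loci go through the same extraction, with little reason for either to be lost preferentially.

In the PCR, each target starts within long genomic DNA, whereas its standard sits in a plasmid. Supercoiled plasmid can amplify late and inflate the calculated counts. However, both standards share that tendency, so it should largely cancel, and after the first few cycles the templates are mostly identical short amplicons. A twofold error would require about a full cycle of bias in one assay relative to the other. With matched primers and similarly prepared standards, I would expect considerably less, and linearising both plasmids reduces it further.

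At roughly 6.6 pg per diploid cell, 150 ng represents about 23,000 cells, giving about 4,500 VDJ copies. The 75 ng reaction represents about 11,400 cells, giving about 23,000 beta-2-microglobulin copies. Both are comfortably quantifiable.

You should get a ratio of about 0.20. Doubling the DNA in the VDJ reaction exactly offsets the two copies of the reference gene, so the ratio gives the clonal fraction directly, with no further correction.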